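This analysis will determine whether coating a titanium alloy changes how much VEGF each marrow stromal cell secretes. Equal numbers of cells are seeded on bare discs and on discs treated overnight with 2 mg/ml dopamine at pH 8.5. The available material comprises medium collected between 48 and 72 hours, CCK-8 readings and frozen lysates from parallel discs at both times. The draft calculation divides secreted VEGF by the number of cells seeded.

Divide VEGF by the average DNA-derived cell number over the collection window, using the 48- and 72-hour lysates. On an already supportive surface, polydopamine contact can increase initial attachment but slow division, leaving fewer cells by then. Dividing by the seeded number would make that shortfall look like weaker secretion. Also calculate blank-corrected CCK-8 signal per cell, since a smaller total with an unchanged ratio indicates fewer cells of normal activity. Because the slowdown varies between laboratories, verify it from these counts and do not apply an assumed correction.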